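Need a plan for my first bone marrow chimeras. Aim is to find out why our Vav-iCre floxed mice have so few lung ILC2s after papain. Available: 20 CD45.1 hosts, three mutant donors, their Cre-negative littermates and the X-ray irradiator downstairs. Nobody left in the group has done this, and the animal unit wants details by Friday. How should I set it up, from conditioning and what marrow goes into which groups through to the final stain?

I'd build this around 50:50 mixed chimeras, which tell you whether ILC2s need the gene themselves or depend on another blood cell that does.

1. Reserve two CD45.1 mice as competitor donors. Give five hosts mutant plus CD45.1 marrow, five littermate plus CD45.1, four mutant alone and four littermate alone. Match sexes and use hosts aged 8 to 12 weeks. If you can get CD45.1/2 competitors, use them, because some host lung ILC2s survive irradiation and will look like CD45.1 competitor cells.
2. For B6 hosts, give two doses of about 4.5 to 5 Gy, three to four hours apart. Confirm the dose validated on your irradiator, and book someone practised at tail veins.
3. Flush femurs and tibias into cold sterile PBS, filter and count. Inject 5 million cells in 150 µl within 24 hours, spreading all three donors across groups. Save some of each mix to check the input ratio.
4. For Friday, specify sterile caging, wet mash, antibiotic water as your vet advises, and daily weights for two to three weeks. Agree humane endpoints, typically 15 to 20% weight loss or persistent hunching, and confirm your approval covers both irradiation and papain. Failed grafts usually show around days 10 to 14.
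5. Check blood chimerism at six to eight weeks. At ten to twelve, use your usual papain regimen, for example 25 µg intranasally on three consecutive days, harvesting a day later.
6. Stain digested lung for viability, CD45.1, CD45.2, CD90.2, CD127, ST2, GATA3, Ki-67 and lineage (CD3, CD5, TCRβ, TCRγδ, CD19, NK1.1, CD11b, CD11c, Gr-1, FcεRI and Ter119). Add counting beads and collect marrow for ILC2 progenitors.

Compare the CD45.2 share of ILC2s with that of marrow stem cells in each mouse. Selective loss of mutant ILC2s relative to the control mix means an intrinsic defect, and the progenitors show whether it starts in development. A deficit in mutant-only chimeras that disappears in the mix points to a missing signal from other cells.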